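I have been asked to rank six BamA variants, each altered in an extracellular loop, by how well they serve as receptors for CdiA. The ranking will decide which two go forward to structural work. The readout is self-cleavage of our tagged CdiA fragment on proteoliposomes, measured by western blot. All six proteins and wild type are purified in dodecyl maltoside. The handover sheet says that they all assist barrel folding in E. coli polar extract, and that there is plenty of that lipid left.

A ranking needs a strong wild-type signal, so my first decision is the bilayer. In the leftover extract, even wild type should give no detectable cleavage, and all seven proteins would look equally dead. The folding data do not reassure me, since CdiA seems to use BamA as a docking site and enter the membrane without its gating action.

I will use DMPC, the best of the narrow group that works, namely saturated PCs with 10 to 14 carbons per chain. I might worry that a thin bilayer would let CdiA bypass the receptor, but background should be only around a tenth, against roughly seventy percent or more with wild type. That leaves room to rank variants.

For each protein, I will combine 200 µl at 10 µM, in pH 8 Tris-buffered saline with 0.03% dodecyl maltoside, with 40 µl of sonicated 20 mg/ml aqueous DMPC. An eighth tube gets no protein. After five minutes on ice, each receives 8 ml of detergent-free buffer and another 30 minutes in the cold. I will pellet for two hours at about 250,000 × g, take each pellet up in 200 µl, and sonicate briefly to translucence.

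After checking BamA recovery, I will set every reaction to about 2.5 µM receptor and add CdiA straight from urea to 1 µM. They will share one 25 °C block, since drift around DMPC's 24 °C transition could masquerade as a variant effect. I will sample across four hours, probe the N-terminal tag, and divide cleaved signal by cleaved plus uncleaved. The ranking will come from replicate time courses above the empty-vesicle baseline.

Binding-defective CdiA should sit near that baseline, and cleavage-site mutant CdiA should stay whole. For weak variants, pelleting and carbonate washing at 30 minutes will show whether insertion failed. I will label the ranking as specific to this fragment in DMPC without lipopolysaccharide.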